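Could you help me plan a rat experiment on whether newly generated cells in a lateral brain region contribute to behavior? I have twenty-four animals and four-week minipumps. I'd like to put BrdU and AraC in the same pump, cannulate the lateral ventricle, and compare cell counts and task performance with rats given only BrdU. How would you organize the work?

Establish delivery first. Ventricular BrdU labels few or no lateral cells in rats, and ventricular AraC misses the medial amygdala, so assume it misses your region until checked. Inject BrdU intraperitoneally each day, typically at 50–200 mg/kg, in a few AraC and vehicle rats matching your intended age, dose and duration. For your target and a periventricular positive control, knockdown is 1 − (mean AraC count ÷ mean vehicle count). Should only the control decline, local infusion is worth trying next. Commit the remaining animals once you have shown a decline in the target itself.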